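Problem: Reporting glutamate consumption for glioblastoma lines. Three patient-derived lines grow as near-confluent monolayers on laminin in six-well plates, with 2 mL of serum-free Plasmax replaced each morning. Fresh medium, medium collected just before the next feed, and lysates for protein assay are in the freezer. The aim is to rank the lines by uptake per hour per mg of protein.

Solution: Collect earlier samples. Such monolayers can clear the medium's roughly 100 µM glutamate within about 3 hours, then spend 21 hours near zero. Next-morning medium would therefore reflect the supply, understating uptake about eightfold or more. Sample at 0, 0.5, 1, 2, 3, 6 and 24 hours, alongside cell-free wells. Fit only the early linear fall, corrected for cell-free changes. Multiply that fall (µM/hour) by volume (mL) and divide by protein (mg) to obtain nmol/hour/mg. Findings differ between laboratories, so confirm the timing in each line.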